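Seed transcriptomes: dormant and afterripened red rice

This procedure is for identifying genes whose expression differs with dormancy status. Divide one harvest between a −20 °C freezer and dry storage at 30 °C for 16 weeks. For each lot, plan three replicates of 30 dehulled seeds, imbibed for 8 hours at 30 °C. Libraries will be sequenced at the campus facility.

1. Request acceptance of RNA Integrity Numbers (RINs) down to about 6. Fully germinable afterripened seeds score 6–7 in one red rice, and possibly others, while dormant seeds score 8–9. The customary cutoff could forfeit the entire treatment.
2. Pilot both imbibed lots together and save powder, so that any gap is found early.
3. If a gap appears, re-extract both powders with a second protocol for starchy seeds. Intact dormant RNA does not prove that extraction is harmless to the other lot.
4. If the gap is absent or disappears, retain the customary cutoff and use the protocol that worked for all samples.
5. If it persists, keep the RIN 6–7 samples, which can make usable libraries. Record in the report that RIN is confounded with dormancy status.
6. Schedule comparisons of transcript numbers, top transcripts and clustering to detect broad distortion, and coverage checks to detect bias in key genes.
7. Submit both groups for TruSeq RNA preparation at 1 µg of total RNA per sample, so that they are processed alike.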